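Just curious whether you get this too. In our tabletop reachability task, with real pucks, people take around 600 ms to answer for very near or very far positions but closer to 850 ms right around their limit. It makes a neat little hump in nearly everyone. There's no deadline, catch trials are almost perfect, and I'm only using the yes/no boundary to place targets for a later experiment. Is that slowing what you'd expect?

Yes, that's just what I'd expect. Near the reach limit, the evidence for yes and no is closely balanced, so people take longer to decide, and an extra 250 ms is quite ordinary. With no deadline and almost perfect catch trials, there's nothing to fix.

Go ahead and use the 50% point of each person's yes/no curve to place your targets. The hump should peak near it, which gives you a free cross-check. If the later experiment needs clearly reachable and clearly unreachable targets, choose distances where response times have settled back towards 600 ms, so that hesitation doesn't carry over into your new measures.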